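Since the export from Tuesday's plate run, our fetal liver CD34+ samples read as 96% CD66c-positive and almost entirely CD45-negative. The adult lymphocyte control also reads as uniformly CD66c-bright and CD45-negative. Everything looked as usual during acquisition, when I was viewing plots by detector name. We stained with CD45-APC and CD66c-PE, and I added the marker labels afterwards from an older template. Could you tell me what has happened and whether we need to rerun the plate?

The two marker labels were almost certainly swapped by the older template, and you shouldn't need to rerun the plate. Lymphocytes are CD45-bright and CD66c-negative, so your control shows exactly the reverse of what it should. The normal plots during acquisition also point to an error introduced afterwards. Your 96% "CD66c-positive" population is most likely the CD45-APC signal under the wrong name.

1. Open an original control FCS file without the template and plot by detector. Lymphocytes should be APC-bright and PE-negative.
2. Check the template's assignments, and on a copy of the analysis set APC to CD45 and PE to CD66c for every well.
3. Confirm that compensation and gates refer to the right detectors, especially any CD45 parent gate, since renaming may not update them.
4. Export again. The fetal liver CD34+ cells should be mostly CD45-dim, with the true CD66c percentage read from PE.

If the template's labels turn out to be correct, look for swapped columns in the export. Only if the raw control really is PE-bright and APC-negative would I check the antibody vials and detector configuration, then restain a control before repeating anything.

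It's worth checking other runs analysed with that template, and entering marker names at acquisition next time so that they're saved in the files.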